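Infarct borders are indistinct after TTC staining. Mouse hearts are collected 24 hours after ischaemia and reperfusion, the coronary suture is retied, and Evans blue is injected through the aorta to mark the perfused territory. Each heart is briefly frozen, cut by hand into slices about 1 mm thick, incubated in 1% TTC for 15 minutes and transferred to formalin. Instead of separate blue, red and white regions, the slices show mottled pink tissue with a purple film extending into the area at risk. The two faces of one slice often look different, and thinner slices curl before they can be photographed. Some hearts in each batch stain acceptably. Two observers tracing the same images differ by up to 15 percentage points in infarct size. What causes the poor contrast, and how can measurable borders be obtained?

The purple film is most likely Evans blue entering the area at risk, with uneven TTC staining adding the mottling.

- Dye spreads through a loose ligature or with excessive injection. Leave the original suture in place, flush out blood with heparinised saline, retie firmly, and slowly give about 0.2 to 0.3 ml of 1% dye. Stop once the remote myocardium turns blue, then rinse.
- TTC needs access to both faces. Use fresh 1% solution in phosphate buffer, pH 7.4, for 15 to 20 minutes at 37°C in the dark, agitating slices in separate wells.
- Uneven slices stain irregularly and curl. Cut semi-frozen hearts in a 1 mm matrix, then fix between slides with spacers for a consistent period, around 20 minutes, before photographing.

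To separate the causes, photograph slices before TTC. Blue already inside the risk area implicates the ligature, injection or blade, while later spread indicates leaching. If it persists, switch to a particulate pigment such as phthalocyanine blue. A healthy heart given TTC alone should turn uniformly red.

Some mottling and differences between faces are real, because reperfused infarcts are patchy. Photograph both faces submerged under fixed lighting, average them and weight by slice mass. Have blinded observers apply one agreed colour threshold, which may also rescue your better existing images.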